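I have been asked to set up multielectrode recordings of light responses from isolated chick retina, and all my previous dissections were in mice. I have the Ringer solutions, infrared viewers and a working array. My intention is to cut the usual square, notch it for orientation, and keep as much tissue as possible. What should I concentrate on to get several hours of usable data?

Concentrate on the outline of the piece. Chick retina is prone to spreading depression, a travelling depolarisation that can abolish light responses well beyond a local injury. Corners tend to provoke it, so drop the notched square and record orientation in a sketch. Select an area that never folded during flattening, cut about 2–3 mm across, and round off all corners before transfer. Go smaller rather than include a fold. Rounding rests on bench experience without a controlled comparison, so verify that repeated flashes give steady responses and that no milky front appears.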